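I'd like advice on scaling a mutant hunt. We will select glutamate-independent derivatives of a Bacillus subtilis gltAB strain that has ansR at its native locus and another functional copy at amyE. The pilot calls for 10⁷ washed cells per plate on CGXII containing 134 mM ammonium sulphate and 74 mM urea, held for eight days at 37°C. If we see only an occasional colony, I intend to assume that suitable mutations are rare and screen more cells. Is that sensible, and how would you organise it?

It is sensible, and your second ansR copy is the reason. The common way to glutamate independence is a single mutation that knocks out AnsR and releases aspartase. In your strain, the remaining copy goes on making repressor after such a hit. A cell needs two hits or some less common change, so yields fall sharply even on the best selection medium.

I would blame the agar if you were using standard C-Glc, where 25 mM ammonium sulphate leaves even a gltAB strain with one ansR copy without suppressors at this inoculum. Your CGXII already has the ammonium and urea that solve that problem.

Scale up as you propose:

1. Start around twenty cultures from separate colonies, with glutamate supplied.
2. Wash each and spread it over several CGXII plates at your pilot density.
3. Incubate for the full eight days, noting which culture each colony comes from so that possible siblings aren't counted as independent.
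4. Purify candidates on the same agar and sequence them, examining coverage as well as point mutations.

Keep the medium as it is and put your effort into numbers.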